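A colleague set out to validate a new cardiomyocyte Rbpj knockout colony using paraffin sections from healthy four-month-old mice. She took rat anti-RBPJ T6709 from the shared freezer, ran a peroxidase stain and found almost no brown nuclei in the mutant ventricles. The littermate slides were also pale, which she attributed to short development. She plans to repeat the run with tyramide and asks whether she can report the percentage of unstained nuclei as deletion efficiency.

On review, the antibody needs changing before anything is counted. In sections, T6709 follows Notch activation, and healthy adult myocardium barely stains despite containing RBPJ. Her calculation would score intact cells as deleted, and tyramide cannot be relied on to correct that.

She should restain with a total-RBPJ antibody such as Cell Signaling's rabbit monoclonal D10A4. After pH 9 heat retrieval and a 5% BSA block, she can apply it at 1:300 overnight at 4°C, followed by secondaries for an hour at room temperature. With fluorescent detection, mouse anti-α-actinin, wheat germ agglutinin and DAPI will help identify cardiomyocyte nuclei. Protein loss is then 1 − (positive fraction in mutants ÷ positive fraction in littermates).

Not every laboratory sees the same difference between clones, so she should first try both on neighboring littermate sections. A usable stain will label those nuclei clearly and will also label non-myocytes in the mutants.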